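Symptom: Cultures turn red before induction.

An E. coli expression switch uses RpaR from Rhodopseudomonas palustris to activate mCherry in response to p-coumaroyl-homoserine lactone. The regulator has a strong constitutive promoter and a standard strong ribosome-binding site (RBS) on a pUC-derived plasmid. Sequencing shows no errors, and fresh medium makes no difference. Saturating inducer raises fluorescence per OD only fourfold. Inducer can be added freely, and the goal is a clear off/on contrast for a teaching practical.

Cut translation of RpaR about a hundredfold. A LuxR-type activator expressed this strongly can be so abundant that it drives transcription without ligand. The surplus can also depress induced output, possibly by consuming resources needed for the reporter. A medium RBS may leave it in excess, while boosting mCherry brightens the off state too.

1. Confirm the source by knocking out rpaR. If uninduced color disappears, continue. If it remains, address the reporter promoter or readthrough instead.
2. Give rpaR BBa_B0033, nominally 1% of BBa_B0034. Build a still weaker version with an inefficient non-canonical start codon, and retain the original for comparison. Keep mCherry translation strong and identical throughout.
3. Measure full dose responses, including zero inducer. Fit background-corrected fluorescence per OD to S = b + (a − b)c^h/(EC50^h + c^h). Here c is concentration, b is baseline, a is plateau, EC50 is the half-maximal concentration and h is the Hill coefficient. Inspect a and b separately, since b may drop while a rises.
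4. Choose the highest S(c)/b at the dose the class will use. Expect EC50 to rise severalfold or more. Reaching 95% of the response requires c ≥ EC50 × 19^(1/h), roughly ten to twenty times EC50. Stop weakening when that margin is lost or the ratio stops improving. Trace detection would require restoring sensitivity separately.
5. Verify that the baseline is distinguishable from cells lacking mCherry, because a denominator near zero inflates the ratio.
6. If colony screening turns up a good start-codon mutant, try reproducing its behavior with a weak RBS to confirm that expression level explains it.

The evidence comes from the related activator BjaR and is narrow, so let your three constructs decide for RpaR. Weakening may cost output with weak promoters, low copy numbers or unstable activators. Do not apply it to repressors, whose scarcity usually increases leak.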